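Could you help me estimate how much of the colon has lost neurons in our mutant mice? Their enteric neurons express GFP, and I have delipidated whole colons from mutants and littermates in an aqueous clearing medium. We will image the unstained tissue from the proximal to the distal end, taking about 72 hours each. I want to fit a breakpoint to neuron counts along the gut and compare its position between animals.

A breakpoint is only meaningful if neurons stay equally detectable along the scan. Your distal tissue waits three days, during which GFP dims even without illumination. Missed cells could shift the boundary or create one.

Before imaging, supplement your medium with EDTP (Quadrol) to 1% by weight, which strengthens the GFP signal and slows its decay. Confirm the refractive index, then equilibrate the colons at 25 °C in the dark with daily changes until transparent. Carry that same 1% into the mounting agarose and the microscope reservoir, or it will leach away.

Preservation over several days is not well measured, so first give adjacent spare segments a 72-hour run in supplemented, ordinary and pH-matched medium. Compare their dimensions and their final-to-initial intensity ratios, using background-subtracted values and equilibrated baselines.

For the study itself, use minimal light and rescan the proximal starting field last. If its count holds, fit your breakpoint to neurons per unit area against fractional colon length, giving one estimate per mouse. If it drops, the boundary remains confounded with acquisition time.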